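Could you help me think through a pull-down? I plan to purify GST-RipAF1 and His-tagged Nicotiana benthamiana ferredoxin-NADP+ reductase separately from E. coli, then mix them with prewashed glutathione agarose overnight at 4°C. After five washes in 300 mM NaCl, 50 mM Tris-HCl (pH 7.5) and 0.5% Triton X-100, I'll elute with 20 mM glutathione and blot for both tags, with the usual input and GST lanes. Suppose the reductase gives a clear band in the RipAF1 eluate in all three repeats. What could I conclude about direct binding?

The first alternative to consider is that the reductase sticks to GST or agarose, or precipitates onto the beads during the overnight incubation. To explain your result, that background would have to approach the signal in the RipAF1 eluate. Five washes with 300 mM salt and 0.5% Triton should remove most weakly adsorbed protein, and glutathione elution favours material attached through the GST fusion over precipitate lodged in the resin. More importantly, your GST lane experiences the same beads, incubation and washes, so it measures this background directly. Provided the anti-GST blot shows at least as much GST as fusion protein on a molar basis, a blank or much weaker His signal there disposes of the concern.

Another possibility is that something carried over from E. coli, such as a chaperone, bridges the two proteins. It would need to be present in sufficient quantity and hold both partners through all five washes. That is not strictly excluded, but it is unlikely with reasonably clean, soluble preparations, and nothing you describe points towards it. A Coomassie gel of the inputs would show whether there is a substantial contaminant worth pursuing. Because the proteins were expressed separately in bacteria, no plant protein is available to act as a bridge.

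With the reductase present in the inputs and absent or negligible in the GST control, a clear band of the expected size in all three repeats supports the conclusion that RipAF1 binds the N. benthamiana ferredoxin-NADP+ reductase directly in vitro, without needing other plant factors. The design is suitable as it stands. It does not measure affinity or stoichiometry, and showing that the proteins meet in plant cells, or that binding alters reductase activity, would take separate experiments.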